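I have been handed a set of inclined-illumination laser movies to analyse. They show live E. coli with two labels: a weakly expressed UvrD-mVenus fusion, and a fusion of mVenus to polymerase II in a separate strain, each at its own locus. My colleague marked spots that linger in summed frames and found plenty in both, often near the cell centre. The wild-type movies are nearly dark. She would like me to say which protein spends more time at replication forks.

Before ranking them, I need evidence that either binds. Dark wild-type cells only rule out autofluorescence and noise. Free fluorophore can seem stationary in about 30% of cells, and central positions help little when the fork windows cover most of the nucleoid. Reports conflict, and our illumination may do better, so I have to test that here.

I'll request two mVenus-only strains, one per promoter, made by deleting each target's coding sequence while keeping its transcription and translation signals. After comparing brightness and growth, I'll score stable spots separately from transient ones in independent experiments. With fusion fraction f and matching control fraction b, (f − b)/(1 − b) roughly estimates the fraction with specific foci, assuming independence. A few points of difference won't persuade me.

I also need washed stationary-phase cells in salts, confirmed not to be growing. If an excess survives there, fork binding remains unresolved. Finally, tagged DnaX and single-copy HolA will show what we can see. Without an excess, I'll write "not detected at our calibrated limit", leaving brief visits possible.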